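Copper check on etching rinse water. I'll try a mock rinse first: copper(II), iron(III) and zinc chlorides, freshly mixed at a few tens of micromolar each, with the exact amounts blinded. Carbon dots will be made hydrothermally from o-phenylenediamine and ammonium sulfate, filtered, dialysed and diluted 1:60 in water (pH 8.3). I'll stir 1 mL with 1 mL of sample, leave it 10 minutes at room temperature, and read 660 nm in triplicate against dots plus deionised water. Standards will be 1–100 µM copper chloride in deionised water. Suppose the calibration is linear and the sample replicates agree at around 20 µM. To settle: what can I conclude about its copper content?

I'm comparing a three-metal mixture with copper-only standards, so I need copper to produce the same colour in both. That presumably depends on its reaching nitrogen and oxygen sites on the dots. Zinc generally binds these more weakly, so it worries me less. Iron(III) can bind strongly, oxidise surface groups, or hydrolyse into colloids that capture dots and copper, all without giving colour at 660 nm. Spare sites would soften the competition, but the dots are dilute and iron is about as abundant as copper, so I can't assume it is negligible.

I also notice that nothing buffers the pH at 8.3. Hydrolysis of 30 µM iron could supply roughly 45 µM acid after mixing, plausibly enough to lower the pH and weaken copper binding. Iron colloids might add some scattering, but probably little at this concentration and wavelength. Neither linear standards nor agreeing replicates would expose these biases.

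I can conclude only that the sample responds like 20 µM copper in pure water. The true content is likelier to be higher, by an amount that needs testing. I would buffer samples and standards alike, compare 20 µM copper with and without iron and zinc, and check standard additions against the unblinded value or ICP before trusting real rinse results.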